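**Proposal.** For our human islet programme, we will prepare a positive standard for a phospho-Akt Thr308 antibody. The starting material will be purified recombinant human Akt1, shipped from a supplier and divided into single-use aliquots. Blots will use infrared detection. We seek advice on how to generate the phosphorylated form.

**Review.** Activating shipped material brings handling artefacts to mind: pipetting alone can blister the membranes of the fragile BeHAPe cell line. In human islets, isolation and transport may provoke mTOR/S6K1 feedback that blunts Akt's response to IGF-1, and damping mTOR with MSDC-0160 can restore it. Published experience is mixed, so that needs checking whenever live islets supply the control.

Such feedback requires living cells with a receptor-to-Akt relay. This standard starts from purified protein, so nothing can mount the response. Use the ordinary kinase reaction: incubate Akt1 with active PDK1, magnesium, ATP and PIP3-containing lipid vesicles. Stop with sample buffer, and blot beside a reaction lacking ATP, probing for Thr308 phosphorylation and total Akt.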